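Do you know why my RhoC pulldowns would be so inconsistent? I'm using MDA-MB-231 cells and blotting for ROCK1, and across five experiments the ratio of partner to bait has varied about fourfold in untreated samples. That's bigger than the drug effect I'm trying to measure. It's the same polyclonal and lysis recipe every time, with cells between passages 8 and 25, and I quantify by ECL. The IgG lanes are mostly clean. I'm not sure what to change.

My best guess is that the amount of active RhoC is varying. ROCK1 binds the GTP-bound form, which changes with density, serum and handling, and decays quickly after lysis, so equal bait needn't bring down equal partner.

Seed a fixed number of cells, harvest at about 70% confluence at a set time after feeding, and keep to a window of about five passages. Lyse on ice in buffer containing 5 to 10 mM MgCl2 and no EDTA, clear for 5 minutes, and IP immediately for an hour, followed by three quick washes.

ECL is the next suspect, because a saturated bait band distorts the ratio, and ratios don't compare well between blots. Run a twofold dilution series and use a digital imager or fluorescent secondaries. RhoC also runs close to light chain, so use a conformation-specific secondary. Less likely, your polyclonal is catching variable amounts of RhoA, which also binds ROCK1. RhoC knockdown would check that.

To locate the noise, run three IPs from one lysate and one each from three separate dishes, all on one gel. Scatter in the first set is technical, while extra scatter in the second comes from culture or lysis. If both are tight, the variation is between days.

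Always pair drug and vehicle on the same day and gel, and analyze the paired log ratios. Your existing data may already show the effect that way. If it stays noisy, measure active RhoC by rhotekin pulldown.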